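A yeast geneticist expects that dissolving prion aggregates will raise soluble protein once synthesis is halted. Surviving aggregates keep recapturing it, however, so with stable variants extra release may only turn a falling level into a flat one.

Similarly, cytochrome c in microglial cytosol should signal leaking mitochondria. Yet a leakier line can show less, probably because it ships more out in vesicles. Both readings are net balances mistaken for inflows.

**Worked case**

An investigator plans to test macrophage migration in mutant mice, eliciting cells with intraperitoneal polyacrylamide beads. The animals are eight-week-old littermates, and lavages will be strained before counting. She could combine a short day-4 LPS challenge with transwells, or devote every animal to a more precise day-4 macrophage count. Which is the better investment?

Recruitment here matches protein release, while emigration matches recapture or export. A mutation slowing both could leave the balance untouched, and added precision would only strengthen a false negative.

With thioglycollate, normal late counts can hide defective migration, plausibly by this route. With beads it is a suspicion, which the first design checks. She should pilot 1.25 µg LPS against PBS on day 4, lavaging at four hours. If wild-type counts do not clearly fall, she should switch to thioglycollate. She should then compare LPS/PBS ratios across genotypes, with greater mutant retention suggesting impaired exit, and run basal and MCP-1 transwells on unchallenged cells whatever the counts show.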